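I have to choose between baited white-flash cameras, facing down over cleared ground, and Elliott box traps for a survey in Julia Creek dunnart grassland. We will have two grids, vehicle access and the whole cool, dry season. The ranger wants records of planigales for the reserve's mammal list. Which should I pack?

Cameras have a good reputation, but on which animals? Expectations drawn from one group can misdescribe another, as when adult rat landmarks place a brain wave's polarity reversal too shallow in pups. In this habitat, cameras busy with planigales can largely miss resident dunnarts. That finding isn't consistent everywhere, so a dunnart survey should check its own detection rate on occupied ground.

That mistake requires one animal's detectability to vouch for another's. My target is the planigale itself, which this arrangement records readily in this kind of grassland, and which box traps can miss altogether.

I'll pack the cameras, set and bait them as usual, and send the ranger the confirmed planigale records.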